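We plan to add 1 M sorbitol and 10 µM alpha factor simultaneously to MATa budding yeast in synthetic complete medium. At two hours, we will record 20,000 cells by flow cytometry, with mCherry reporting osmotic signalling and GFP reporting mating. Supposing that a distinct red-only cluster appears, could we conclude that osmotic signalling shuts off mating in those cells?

Your inference rests on a missing response after a severe exposure. Whenever a stimulus can also destroy the responders, their loss gets counted as inhibition. Barium chloride, injected to rouse muscle stem cells, kills many of them, and large volumes make activation look slower.

Your cluster could likewise be casualties, exaggerating the shutdown. Dead yeast stop making GFP and, as it happens, can fluoresce red by themselves.

With your pheromone dose, expect about one-third dead in sorbitol but only about 6% in 0.75 M KCl, a difference that remains unexplained. Switch to KCl and check the combined treatment with 0.01% methylene blue at two hours. Exclude dead cells by a criterion independent of both reporters, state the fraction excluded, and interpret the cluster only if it is alive.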